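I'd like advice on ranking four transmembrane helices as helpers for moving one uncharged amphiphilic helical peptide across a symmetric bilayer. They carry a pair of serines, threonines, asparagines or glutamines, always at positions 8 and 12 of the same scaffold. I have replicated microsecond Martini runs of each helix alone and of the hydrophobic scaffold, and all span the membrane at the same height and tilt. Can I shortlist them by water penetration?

Yes, go ahead. Water misleads when designs place polar residues at different depths, since those near the midplane assist crossing by depleting tails with little hydration. Your substitutions all sit at the same depth, so that problem does not arise. Average the water beads within 2.5 nm of each helix laterally and 2.0 nm of the membrane center vertically, subtract the scaffold's value, and shortlist the largest increases, allowing for replica error. Such proxies have a mixed record across labs, so confirm your choices with free-energy calculations.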